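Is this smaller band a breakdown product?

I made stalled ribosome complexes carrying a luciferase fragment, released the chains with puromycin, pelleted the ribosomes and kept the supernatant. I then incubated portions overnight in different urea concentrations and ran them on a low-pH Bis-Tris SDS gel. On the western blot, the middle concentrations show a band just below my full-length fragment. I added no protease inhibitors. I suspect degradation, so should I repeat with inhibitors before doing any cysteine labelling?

Yes, proteolysis is the sensible first suspect. A lower band can be harmless when the chain is still attached to tRNA, since peptidyl-tRNA can run faster on these gels after intermediate urea concentrations, a shift that RNase A removes. Your chains were released with puromycin before they met the urea, so they have no attached tRNA and that explanation does not apply. Partly unfolded proteins are often easier to cleave. Repeat with protease inhibitors that will not modify your cysteine, keep the samples cold, shorten the incubation and see whether the smaller band fades.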